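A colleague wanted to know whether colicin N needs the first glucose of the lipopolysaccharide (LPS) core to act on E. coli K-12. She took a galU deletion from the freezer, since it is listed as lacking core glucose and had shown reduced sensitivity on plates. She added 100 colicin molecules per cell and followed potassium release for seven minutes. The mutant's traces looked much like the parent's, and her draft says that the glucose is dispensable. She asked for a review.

Potassium escapes when colicin finds enough receptor to reach the inner membrane and form pores, and very little receptor may be enough. GalU only supplies UDP-glucose, whereas WaaG attaches the glucose. Losing the supplier can be leaky. With about a million LPS molecules per cell, a hypothetical 1% remainder would outnumber her dose a hundredfold. Her traces therefore do not support the draft.

She should repeat the experiment with the parent, ΔgalU, ΔwaaG and ΔwaaF, which lacks an earlier transferase and is the safest negative control. Each needs an untreated trace at the same duration. She should zero traces at addition, subtract untreated drift, and divide each mutant's initial slope by the parent's, using at least three independent runs. Only a strain that matches its untreated control is a non-responder.

If ΔwaaG stays flat while ΔgalU responds, the glucose requirement stands. Plates could not settle this, because both mutants can look partly sensitive there. Residual receptor is a plausible explanation, but she must examine the ΔgalU LPS before claiming it.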